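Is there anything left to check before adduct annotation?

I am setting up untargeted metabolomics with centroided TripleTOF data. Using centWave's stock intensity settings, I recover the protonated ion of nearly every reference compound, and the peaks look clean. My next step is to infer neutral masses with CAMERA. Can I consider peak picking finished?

Not until you have counted companion ions, because CAMERA infers nothing from [M+H]+ alone. TripleTOF centroid intensities can be so low that the stock `prefilter = c(3, 100)` erases most adducts and fragments, although the stronger protonated peaks look perfect.

Note which ions co-elute with each reference in the raw data. Pick again using `prefilter = c(0, 0)`, and accept stricter values only if those ions remain. Keep peak-shape grouping lenient, since real adducts can differ in shape. Intensity scales vary with centroiding software, so compare both runs yourself.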